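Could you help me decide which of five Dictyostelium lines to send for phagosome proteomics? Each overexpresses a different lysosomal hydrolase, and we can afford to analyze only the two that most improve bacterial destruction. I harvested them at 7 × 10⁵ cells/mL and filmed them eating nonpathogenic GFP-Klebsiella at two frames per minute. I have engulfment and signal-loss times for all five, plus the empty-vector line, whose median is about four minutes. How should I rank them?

Ordinarily you would rank the existing survival curves, but a four-minute control leaves so little room for improvement that your shortlist could mostly reflect noise. Slow the control first by harvesting denser cultures, which can lengthen destruction roughly three- to sixfold.

Grow the vector line alone to 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Commit to the lowest density giving a median of 15–20 minutes with normal movement and feeding. This calibration matters because the effect is known from only one amoeba background and one bacterial strain.

Then refilm all the lines at that density, matching them closely, since a sparser candidate could win unfairly. Aim for about 30 bacteria per line in each of eight independent experiments, always including the control.

For each experiment, build Kaplan–Meier curves from engulfment, censoring bacteria still glowing when tracking ends. Using the areas under them over 0–75 minutes, calculate 100 × control area / candidate area. Send the best two that consistently exceed 100 with normal uptake, and prepare their phagosomes from dense cultures too, because the advantage may not hold in sparse ones.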